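A result expressed relative to a reference inherits every change in that reference.

In virology, the entry of test particles into cells is often divided by that of particles carrying a standard envelope protein. Certain cell lines admit the standard poorly, probably because its own route is obstructed. A tenfold shortfall then magnifies the other scores tenfold.

In skin research, the unlit side of an ultraviolet-treated mouse ear seems a natural control. Yet its dermal melanin declines, for unknown reasons, as the lit side's increases, and their ratio overstates tanning. In each case the benchmark needed measuring in its own right.

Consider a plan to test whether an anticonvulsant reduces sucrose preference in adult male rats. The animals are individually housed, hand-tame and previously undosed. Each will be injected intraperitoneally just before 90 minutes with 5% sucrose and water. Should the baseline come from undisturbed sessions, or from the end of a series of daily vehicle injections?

The benchmark here, equivalent to the standard envelope or unlit skin, is total fluid drunk. Whereas those references fall and inflate the result, this one may rise and deflate it. Well-handled male mice drink more water after an unfamiliar injection, even of saline, with little change in sucrose intake. Whether rats do so must be checked, but if they do, an undisturbed baseline would make a harmless drug look anhedonic.

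The vehicle series is the better choice, and contains the check. Record both volumes over three or four uninjected sessions, then inject vehicle before sessions on consecutive days. An injection effect should appear as extra water. In mice it fades with daily repetition, so provisionally allow two weeks. Begin drug testing, alongside a vehicle group, only when water intake on injected days lies within the uninjected range.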